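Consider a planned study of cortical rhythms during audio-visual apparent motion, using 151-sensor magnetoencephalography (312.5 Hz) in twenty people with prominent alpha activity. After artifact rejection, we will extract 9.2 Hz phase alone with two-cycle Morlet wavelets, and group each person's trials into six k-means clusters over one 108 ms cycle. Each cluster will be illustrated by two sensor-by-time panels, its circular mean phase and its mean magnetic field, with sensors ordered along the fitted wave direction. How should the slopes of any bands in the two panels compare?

We start with the field at each sensor and follow it into both panels. For one, we simply average a cluster's trials. For the other, we isolate a broad band around 9.2 Hz, discard amplitude and average the angles. Both use the same trials, the same sensor order and the same 34 or so samples.

Could extracting phase manufacture a slope? The wavelet acts identically on each sensor separately, so it adds no sensor-dependent delay. Dropping amplitude makes weak signals look as prominent as strong ones, but doesn't move their peaks in time. A standing oscillation therefore stays in phase or antiphase across sensors. Noisy phases would have to dominate much of the array to spoil the comparison, which is unlikely with prominent alpha.

Next we ask what averaging loses. Waves with different phases or directions can cancel in the mean field, and strong trials count more there than in the circular mean. But clustering groups trials with similar phase patterns, so their shared oscillation survives. To get different slopes, we would need strong and weak trials within a cluster to have systematically different gradients, which the clustering works against.

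Finally, the field retains the slow activity and other frequencies that the wavelet leaves behind. These can add offsets or bend the bands, but we have aligned trials on strong alpha, so it should dominate the variation over this cycle.

We should therefore see bands with essentially the same slope and direction in both panels. Field crests and troughs should follow lines of constant phase, half a cycle or about 54 ms apart, with more uneven contrast in the field panel. That agreement shows that the pattern is present in the measured field, although it doesn't by itself identify the cortical sources producing it.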